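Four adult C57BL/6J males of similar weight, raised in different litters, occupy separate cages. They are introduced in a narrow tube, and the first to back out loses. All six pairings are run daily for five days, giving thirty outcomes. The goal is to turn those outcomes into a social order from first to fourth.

Sorting win totals could label noise, since even coin flips produce leaders. Winners repeat when a relationship exists, and tube meetings alone seem too brief to build one within a week. Territorial experience must therefore come first. Balancing home advantage means each pair meets in both cages, giving 4×3 encounters of 30 to 60 minutes. Yielding is relative, so defensive durations enter as A/(A+B), which predicts lower rank where attacks and weight do not. Because laboratories disagree, retest for at least seven days and check that winners repeat above chance.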